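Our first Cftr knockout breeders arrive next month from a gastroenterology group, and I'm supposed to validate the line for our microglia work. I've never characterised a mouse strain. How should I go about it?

For an established line, you need to confirm the genotype, the loss of Cftr and the expected phenotype. Start now by asking the donors for the exact allele, background, genotyping protocol, control DNA and husbandry routine. Ask whether it makes residual CFTR or carries a gut-rescue transgene. If it carries FABP-hCFTR, request breeders without it, because macrophages in these mice express human CFTR, which could mask a phenotype. Whether microglia do too is uncertain. Uncorrected knockouts often die of intestinal obstruction around weaning, so arrange PEG laxative in the drinking water or a liquid diet with your vet beforehand.

Genotype every arrival yourself, with wild-type, heterozygous, knockout and no-template controls. Breed heterozygotes to obtain littermate controls, and record genotype ratios, weekly weights and survival. Expect about a quarter knockouts at birth, typically growing more slowly and developing white incisors.

Then take three or four mice per genotype for RT-qPCR, with a primer in the disrupted exon and intestine as the positive tissue. CFTR antibodies are unreliable, so better proof is loss of the forskolin response in intestinal organoids or an Ussing chamber, which the donors may run already. Gut-corrected mice can retain that response.

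Finally, measure Cftr in sorted microglia, including no-RT controls. Expression may be barely detectable even in wild types, so check this before the breeders arrive. In gut-corrected mice, also test DNase-treated microglial RNA for human CFTR, which mouse-specific primers miss. Gut disease and inflammation can themselves alter microglia, so a cell-intrinsic claim may eventually need a conditional knockout.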